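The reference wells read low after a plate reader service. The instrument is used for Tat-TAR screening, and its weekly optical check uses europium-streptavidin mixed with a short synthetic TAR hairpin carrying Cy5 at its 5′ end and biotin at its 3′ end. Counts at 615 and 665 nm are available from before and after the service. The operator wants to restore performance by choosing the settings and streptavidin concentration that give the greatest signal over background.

Optimizing for signal over background is appropriate for these wells.

Brightness misleads when it is supposed to report binding between a basic peptide and a separate RNA. Streptavidin formats can then give signal that persists despite binding-site mutations or competitor, so tags must be chosen by signal loss. This reference has both labels on one strand. Streptavidin only has to capture biotin to bring the donor near the acceptor, and no peptide-RNA recognition is being measured. Bulge mutants and a FLAG tag would add nothing to an optical check.

1. Confirm that the europium excitation optics and the 615 and 665 nm emission filters are installed and selected.
2. Compare the delay, integration time, flash count and plate definition with the saved protocol, and restore anything that was reset.
3. Prepare fresh reference in nuclease-free buffer without free biotin. Cleavage can separate the labels, and free biotin blocks capture.
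4. Dispense replicate reference, donor-only and buffer wells into the usual plate type. Spin briefly and allow the normal incubation time.
5. Optimize the focal height, and the gain if it is adjustable, without saturating either channel.
6. Calculate R = emission at 665 nm / emission at 615 nm. If both channels remain low, inspect the excitation source and donor stock. If only 665 nm is low, inspect that filter and the RNA stock.
7. Titrate europium-streptavidin at a fixed RNA concentration. Choose the amount that gives the highest reproducible reference R relative to donor-only R.
8. Read the original recipe as well, so that a reagent change does not conceal an instrument fault. Call the service engineer if fresh reagents at the original concentrations remain below the historical range.

When the reference is back in range, record the settings and return the reader to use.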